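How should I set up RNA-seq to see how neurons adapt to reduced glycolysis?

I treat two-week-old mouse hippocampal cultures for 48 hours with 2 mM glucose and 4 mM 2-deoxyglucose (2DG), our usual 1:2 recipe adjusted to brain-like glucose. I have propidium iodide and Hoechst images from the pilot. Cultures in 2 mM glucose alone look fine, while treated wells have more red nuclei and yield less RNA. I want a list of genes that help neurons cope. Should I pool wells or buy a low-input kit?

Settle the treatment before doing either. If it kills neurons, your gene list will mix adaptation with injury responses and changes in which cells remain.

The likely trouble is the move to 2/4 mM. Keeping the ratio does not keep toxicity constant. At 1:2, death over 48 hours rises as glucose falls, even though there is less inhibitor, whereas 10/20 mM can leave survival at control levels. Your healthy controls show only that 2 mM glucose suffices without 2DG.

One untested explanation is that neurons need a minimum glucose flux. Simple competition gives v = Vmax × G / (Km + G + Km × D/Ki), where G and D are glucose and 2DG concentrations, and Km and Ki are their half-saturation constants. The ratio determines flux only if the lone Km is negligible, and transporters have millimolar Km values.

Before sequencing, do the following.

1. Test glucose alone at 10, 5, 2 and 1 mM for 48 hours.
2. Alongside it, test glucose/2DG at 10/20, 5/10, 2/4 and 1/2 mM. Give each mixture a control with the same glucose and mannitol replacing 2DG.
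3. Divide propidium iodide-positive nuclei by Hoechst-positive nuclei, and compare each mixture with its control across independent preparations.
4. Choose a mixture without excess death, probably 10/20 mM, and confirm survival beyond harvest, say through 72 hours. If cells die, try more glucose instead of diluting both sugars.
5. Verify inhibition in that exact mixture, for example by a lower NADH/NAD+ ratio after about two hours.

The evidence for this trend is thin, and low glucose itself may contribute, so let your own titration set the threshold. Use the density, volume, glial content and medium you will use for sequencing. Then measure RNA yield again, because you may need neither pooling nor a new kit.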